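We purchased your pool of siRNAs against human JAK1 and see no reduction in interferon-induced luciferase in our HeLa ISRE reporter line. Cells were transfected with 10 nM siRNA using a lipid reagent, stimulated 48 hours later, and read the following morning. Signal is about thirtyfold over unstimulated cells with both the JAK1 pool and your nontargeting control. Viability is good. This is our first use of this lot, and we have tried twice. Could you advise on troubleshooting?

The likeliest explanation is that enough JAK1 remains to carry the signal. Please check these in order:

- Delivery may be poor. Run a validated positive control siRNA alongside, and measure both targets by qPCR at 48 hours, aiming for 80% knockdown. If both fail, try reverse transfection with fresh reagent at 30 to 50% confluence.
- Protein may persist. If mRNA falls, blot for JAK1 and try 25 nM siRNA for 72 hours.
- Saturating interferon overnight can mask partial knockdown. Titrate to a half-maximal dose and read at 6 hours. Ruxolitinib at 1 µM should confirm JAK dependence.

If the positive control works but JAK1 mRNA stays high, the pool may be at fault. Send us the lot number and qPCR results so we can look into a replacement.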